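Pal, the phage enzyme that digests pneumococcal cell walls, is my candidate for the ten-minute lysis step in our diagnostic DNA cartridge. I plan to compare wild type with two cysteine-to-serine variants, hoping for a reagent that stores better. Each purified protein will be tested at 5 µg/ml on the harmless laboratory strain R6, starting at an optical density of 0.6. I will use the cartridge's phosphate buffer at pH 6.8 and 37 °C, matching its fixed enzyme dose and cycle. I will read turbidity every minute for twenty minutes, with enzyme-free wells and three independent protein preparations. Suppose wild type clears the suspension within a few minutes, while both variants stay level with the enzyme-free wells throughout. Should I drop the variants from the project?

A flat turbidity trace could mean a dead enzyme or merely a slow one, so does that distinction matter here? Pal is an amidase that uses a catalytic cysteine, and replacing that residue with serine would probably abolish activity. Replacing another could disturb folding. I cannot tell which happened from these curves, but the cartridge has a fixed dose and ten minutes to work. A variant that does nothing visible in twice that time, while wild type finishes in a few minutes, is far too slow under either explanation.

Could the conditions be unfair to the variants? They might prefer another pH, a lower temperature or a higher concentration. That would interest me if I were studying mechanism, but the buffer, temperature and dose are the ones the product must use. A bad purification is also an unlikely explanation when three independent preparations agree, and a protein that repeatedly emerges inactive would be a poor reagent anyway.

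Might the bacteria be misleading me? Pneumococci can lyse themselves through their own autolysin, but the enzyme-free wells capture spontaneous clearing, and wild type clearly outruns them. R6 also lacks a capsule, unlike most clinical isolates. Yet it has the choline-bearing wall that Pal binds, and I see no reason why adding a capsule would rescue an enzyme that fails on an exposed wall.

Could the variants release DNA without lowering turbidity? Light scattering falls when the wall gives way and the contents escape, which is the same event needed to free the chromosome. A few cells could burst unnoticed, but that would be a small fraction of what wild type opens. Better storage would not compensate, since it would only preserve activity that is already inadequate.

Yes, given that result I would drop both variants and continue with wild type. I am confident in that decision, because the experiment directly tests the job they would have to do, and they fail it by a wide margin.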